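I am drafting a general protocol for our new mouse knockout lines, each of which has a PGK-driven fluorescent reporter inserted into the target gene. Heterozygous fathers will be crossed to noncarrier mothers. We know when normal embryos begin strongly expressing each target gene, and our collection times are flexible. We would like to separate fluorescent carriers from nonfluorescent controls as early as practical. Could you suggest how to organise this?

Give each line one pilot before accepting dark embryos as controls. PGK does not guarantee early brightness. In mouse embryos, paternal PGK-mKO2 at Pou5f1 stays weak until the 8-cell stage, and PGK-EGFP at Sox2 until the blastocyst stage. A similar lag in your lines would hide carriers among the controls.

Image embryos individually at fixed settings, continuing daily through the late blastocyst stage. Score them as bright or dark, then genotype each by PCR. As the first candidate sorting time, try the stage when normal embryos strongly express the target gene.

The scientist replies, "How much can I trust that choice of stage, and what if it doesn't work?"

Treat it as a starting guess, because it fits those two lines but is unproven as a rule for other loci. Your genotypes decide whether it works. If colour matches them at that stage, sort then. If it matches only later, delay sorting or genotype every embryo. If it never matches, switch to another marker.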